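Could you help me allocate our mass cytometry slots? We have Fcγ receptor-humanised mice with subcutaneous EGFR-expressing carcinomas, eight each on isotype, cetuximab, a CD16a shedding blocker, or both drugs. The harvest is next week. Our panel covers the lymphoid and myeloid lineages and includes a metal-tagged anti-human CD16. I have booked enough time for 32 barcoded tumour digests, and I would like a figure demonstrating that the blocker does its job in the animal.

Give those slots to blood first, and treat tumours as a secondary description. Metal tags measure the same surface pool as fluorophores. In tumours, that pool can shrink on NK cells and macrophages despite effective treatment, probably because synthesis and internalisation also change. Extra markers will not separate those processes from cleavage.

1. Verify that the CD16 clone binds in the presence of the blocker.
2. Take anticoagulated blood, lyse red cells and stain promptly in the cold, with all groups represented in each barcoded batch.
3. Gate live CD45⁺CD3⁻NK1.1⁺ single cells and exclude myeloid cells. Omit CD16 from any clustering, or cells that lost it may be assigned elsewhere.
4. Set the threshold with a metal-minus-one control and calculate each mouse's percentage of CD16a⁺ NK cells.
5. Confirm that cetuximab lowers this value relative to isotype, then test whether both drugs give more than cetuximab alone.

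That loss and its prevention make your figure. The blood–tumour contrast has been examined only narrowly, so your own cetuximab group must establish that there is a loss to prevent.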